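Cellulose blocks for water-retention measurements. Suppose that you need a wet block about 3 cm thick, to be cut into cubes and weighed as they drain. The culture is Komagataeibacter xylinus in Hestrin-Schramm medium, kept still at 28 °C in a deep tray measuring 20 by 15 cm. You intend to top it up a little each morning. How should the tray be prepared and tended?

1. Sterilise a piece of stainless steel mesh with 1 mm openings. This size lets cellulose grow in and still release. Openings of 0.18 mm give no attachment, and 2 mm openings cost more material at harvest.
2. Fasten it level with the surface of the freshly inoculated medium, and leave it there. This is the essential step. Even a daily millimetre of medium puts an unsupported pellicle under, leaving you with separate sheets and cubes that fall apart. Holding up the first pellicle gives one block.
3. Hold off feeding until that pellicle appears, so that it forms in the mesh.
4. Add 30 mL from above each morning. The tray's surface is 300 square centimetres, and 0.1 mL per square centimetre supplies a 1 mm depth, which is a rate that works. Skipping the feeds is no solution, because unfed cultures stop thickening within about a week.
5. Allow about five weeks of feeding and 5 cm of headspace, since the block gains a little less than 1 mm daily.
6. Peel the block off whole, so that you keep its thickness, and then cut your cubes.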